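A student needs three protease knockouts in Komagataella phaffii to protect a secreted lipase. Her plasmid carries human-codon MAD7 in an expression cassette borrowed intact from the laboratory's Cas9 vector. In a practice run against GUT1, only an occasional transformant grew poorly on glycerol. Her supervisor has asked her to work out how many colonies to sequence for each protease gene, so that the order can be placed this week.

Question 1. What would an immediate estimate get wrong?

Answer. It would treat weak editing as fixed. Cas9 cassettes commonly supply an SV40 nuclear localization signal, which can hold MAD7 to a few percent disruption. The host's Set7 signal may raise that roughly tenfold.

Question 2. What should she do before budgeting?

Answer. She should check her tag, then compare single C-terminal SV40 and Set7 signals, ideally on several human-codon genes. Holding the GUT1 guide constant, she should record colony yield and test 40–70 random transformants per construct on glycerol. This checks a ranking whose evidence is narrow. Host codon optimization is no shortcut, since both editing and yield can collapse.

Question 3. How many colonies will she then need?

Answer. For a 95% chance of one hit or more, she needs ln(0.05)/ln(1−p), rounded up, where p is the disruption frequency. That means 59 if p is 0.05, but five if it is 0.5. She must estimate p at each protease gene, trying two guides, and allow for roughly a third of edits being in frame.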